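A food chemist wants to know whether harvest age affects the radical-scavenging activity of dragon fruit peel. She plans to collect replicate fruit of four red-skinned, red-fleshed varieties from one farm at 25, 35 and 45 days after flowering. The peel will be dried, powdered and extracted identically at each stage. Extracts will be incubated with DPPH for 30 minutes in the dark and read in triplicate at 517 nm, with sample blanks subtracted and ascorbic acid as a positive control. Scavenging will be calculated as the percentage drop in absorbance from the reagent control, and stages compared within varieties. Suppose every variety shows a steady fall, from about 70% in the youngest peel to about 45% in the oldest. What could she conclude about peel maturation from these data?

DPPH loses its purple colour when reduced by antioxidants, so a smaller drop in absorbance means less scavenging. Because the peel is dried and extracted identically, differences in water content between stages do not account for the trend.

Ripening peel accumulates red betacyanins, which absorb near 517 nm and could make older extracts seem less active by adding to the final reading. However, the sample blanks subtract that colour. If some pigment is bleached during the reaction, the blank will slightly overcorrect and flatter the older peel, which works against the observed decline. A fall of about 25 percentage points is also well beyond ordinary reading error, and it recurs in four varieties with replicate fruit.

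She can conclude that, in these varieties on this farm, the extractable DPPH-scavenging activity of the peel per unit dry mass declines steadily between 25 and 45 days after flowering. Of the stages tested, the 25-day peel is the most active.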